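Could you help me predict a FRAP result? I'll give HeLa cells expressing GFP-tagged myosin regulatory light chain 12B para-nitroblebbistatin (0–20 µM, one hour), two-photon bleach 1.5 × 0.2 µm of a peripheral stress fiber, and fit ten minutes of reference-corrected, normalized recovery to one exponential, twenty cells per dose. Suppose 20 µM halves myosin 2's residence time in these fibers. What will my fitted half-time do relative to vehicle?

I'm following GFP on a light chain, so I first ask whether it can leave without its heavy chain. It is non-covalently bound, but grips the myosin neck tightly at cellular magnesium levels, and should exchange slowly compared with myosin turnover. Even independent exchange at a fifth of myosin's vehicle rate would only move the half-time ratio from 0.50 to about 0.55. It would need to rival myosin turnover to obscure the effect, and the drug binds the motor domain, away from this interface.

Next, bleached myosin leaves and fluorescent myosin arrives. Free light chain and soluble myosin should refill such a tiny region within seconds, and the bleach barely dents the cell's supply, so release from the fiber should set the slower recovery.

Finally, the fiber could thin as it relaxes. After an hour, much of that change should have happened, and reference correction handles shared fading in fibers that remain intact. Para-nitroblebbistatin is photostable and essentially non-fluorescent, so it adds little optical trouble.

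I therefore expect the fitted half-time at 20 µM to be roughly half the vehicle value, since it is approximately 0.69 times the residence time.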